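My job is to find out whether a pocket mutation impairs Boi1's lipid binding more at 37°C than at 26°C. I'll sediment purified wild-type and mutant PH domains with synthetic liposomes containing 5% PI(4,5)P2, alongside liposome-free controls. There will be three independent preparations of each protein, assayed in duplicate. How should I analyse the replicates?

I'm comparing a cool condition with a hot one, and heat can sometimes conceal a defect by prompting a helpful response. Some Boi1 pocket mutants fail at 35°C but grow at 37°C, possibly because hotter cells make more PI(4,5)P2. That kind of rescue requires something capable of responding. My tubes hold purified protein and a lipid mixture that I set, with no kinase or other cellular machinery, so both temperatures offer the same amount of ligand.

The ordinary analysis will do. I'll subtract what pellets without liposomes, average the duplicates, and treat each preparation as one replicate. Then I'll test whether the change in bound fraction from 26°C to 37°C differs between mutant and wild type.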